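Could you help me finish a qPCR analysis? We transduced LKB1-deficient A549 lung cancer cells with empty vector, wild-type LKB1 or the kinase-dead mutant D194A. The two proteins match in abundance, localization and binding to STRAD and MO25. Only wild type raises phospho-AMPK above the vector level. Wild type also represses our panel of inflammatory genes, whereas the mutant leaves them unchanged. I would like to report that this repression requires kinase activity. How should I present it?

Your reading is sound. The choice of mutant causes trouble when it retains activity, as LKB1 K78I does at roughly a tenth of normal. That allele can restore transcription and anti-PD-1 sensitivity without slowing tumor growth, so functions that need little catalysis get credited to scaffolding. You used D194A, which lacks the magnesium-binding aspartate and is inactive, so the standard comparison applies.

1. Normalize each gene to stable reference genes. Work with delta Ct values, which are already on a log scale.

2. For genes that wild type clearly represses, calculate (D194A − vector)/(wild type − vector). Values near zero mean no rescue.

3. Plot these fractions with confidence intervals based on independent transductions.

4. Show the phospho-AMPK, abundance, localization and binding data alongside them. The last three argue against the mutant failing because it is scarce or structurally damaged.

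You can then write that repression of these genes in A549 cells requires LKB1 kinase activity. The three lines you already have are sufficient for that conclusion.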